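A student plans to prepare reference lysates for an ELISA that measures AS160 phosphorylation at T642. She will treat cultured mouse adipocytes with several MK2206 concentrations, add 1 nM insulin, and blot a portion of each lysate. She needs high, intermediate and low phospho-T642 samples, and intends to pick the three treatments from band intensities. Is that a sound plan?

**1. The lysates are references for T642 phosphorylation itself. What does that mean for the choice of readout?**

The blot measures exactly the property she needs. A weaker band, relative to total AS160, identifies a sample with less phosphorylation at that site.

**2. When can choosing a dose from this band mislead, and does that apply here?**

It can mislead when the band stands in for Glut4 movement. In mouse adipocyte cultures at 1 nM insulin, MK2206 can eliminate translocation while leaving some phospho-T642. Findings vary among laboratories, so anyone studying transport should compare the two in their own cells. She is drawing no conclusion about transport, so she needs no translocation assay.

**3. How should she select the samples?**

She should include vehicle controls with and without insulin, lyse with phosphatase inhibitors, and quantify phospho-T642 over total AS160 within the linear range. She should then go ahead as planned, taking insulin plus vehicle as the high reference, a dose near the middle of the curve as the intermediate, and one at the bottom as the low.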